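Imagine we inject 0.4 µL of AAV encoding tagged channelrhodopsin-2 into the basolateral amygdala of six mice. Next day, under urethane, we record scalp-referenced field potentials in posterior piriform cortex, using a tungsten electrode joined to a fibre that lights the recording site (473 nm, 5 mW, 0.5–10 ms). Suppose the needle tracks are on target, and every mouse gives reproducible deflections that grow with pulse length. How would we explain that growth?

I picture an amygdala neuron after the injection. In the first hours it takes up virus and moves it to the nucleus. The genome must then uncoat and, for ordinary AAV, become double-stranded before it is transcribed. By the next day, the cell has at most a little channelrhodopsin near its soma. Its terminals in piriform cortex usually need two to several weeks to accumulate enough to release transmitter in response to light. When our flash arrives, those terminals are effectively blind, however well placed the needle was.

So what else receives the light? The tungsten tip does. Illuminated metal in an electrolyte generates a photoelectric potential, and longer pulses give it more time to build, with local heating possibly contributing. The scalp reference is unlit, so nothing cancels the signal. A few milliwatts right beside the electrode can readily produce a deflection resembling a field potential, and it would be reproducible in all six mice.

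I would therefore explain the growth as a light-induced electrode artefact increasing with pulse duration, and would not take it as recruitment of amygdala inputs. I expect it to start with essentially no synaptic delay and to persist in an uninjected mouse or after death. To test the pathway, I would wait about four weeks, confirm tagged axons in piriform cortex, and keep light off the metal or use a glass pipette. A real response should follow light onset by a few milliseconds and be sensitive to glutamate receptor blockade.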